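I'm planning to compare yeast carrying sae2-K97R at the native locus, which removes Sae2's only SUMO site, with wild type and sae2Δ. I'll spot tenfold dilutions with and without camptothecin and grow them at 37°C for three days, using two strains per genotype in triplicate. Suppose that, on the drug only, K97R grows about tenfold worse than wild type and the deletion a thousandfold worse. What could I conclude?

The path from allele to colony begins with expression, which the native locus should preserve. The protein must then fold and persist, and if K97R destabilised it at 37°C, sensitivity could simply reflect less Sae2. That would probably require a substantial loss. Lysine to arginine retains the charge, however, and a SUMO acceptor is normally exposed, in this case in a largely flexible protein. Serious misfolding is therefore unlikely. A western blot at 37°C would confirm abundance, although altered solubility or turnover could itself result from losing SUMO.

The lysine could also normally receive another modification, such as ubiquitin or an acetyl group. Nothing given suggests that this dominates, so it limits proof of mechanism without displacing the simplest explanation.

At the final step, equal growth without drug excludes general heat sensitivity or unequal loading, and agreement between two strains makes a stray mutation unlikely.

The supported conclusion is that K97R is a partial loss-of-function allele: lysine 97, most likely through its sumoylation, contributes to camptothecin resistance at 37°C, while Sae2 retains considerable function without it. The tenfold and thousandfold differences rank the strains but do not measure the fraction of activity remaining.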